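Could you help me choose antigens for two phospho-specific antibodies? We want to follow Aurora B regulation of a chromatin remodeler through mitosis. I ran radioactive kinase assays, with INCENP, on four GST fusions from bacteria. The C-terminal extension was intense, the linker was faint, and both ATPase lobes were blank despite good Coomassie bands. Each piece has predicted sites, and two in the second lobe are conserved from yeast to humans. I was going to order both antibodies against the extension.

A band on your film appears only when a fragment both contains a site and presents it to the kinase. Flexible extensions do that readily. An isolated ATPase lobe may misfold in bacteria and give no signal, however good it looks by Coomassie, even though a shorter piece would label well. Ordering now could leave you with no antibody to the regulatory site.

First, cover each predicted cluster in the lobes with a longer construct and an internal one of about 120 residues, ending in loops and retaining the sequence around the sites. Note their solubility. Repeat the assay with inactive kinase, GST alone and no substrate as controls, and compare background-corrected counts per mole. Reproducible, kinase-dependent labeling of either construct keeps the cluster in play. Shelve it only if short, soluble pieces also stay blank.

Next, identify the labeled residues with alanine mutants. Look for them by mass spectrometry in remodeler from mitotic cells, since trimming can uncover residues that are normally buried.

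Choose your antigens from the confirmed sites, using conservation and cellular evidence. The extension earns no priority for its intensity.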